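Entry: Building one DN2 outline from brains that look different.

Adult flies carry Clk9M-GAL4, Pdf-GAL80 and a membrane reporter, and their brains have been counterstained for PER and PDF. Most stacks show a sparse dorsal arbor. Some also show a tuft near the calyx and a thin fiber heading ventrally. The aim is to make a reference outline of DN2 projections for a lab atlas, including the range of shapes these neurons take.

The usual first move is to merge the stacks and call the extra branches DN2 variation. That trusts the genotype to define the labeled cells. This combination sometimes labels DN1as, which Pdf-GAL80 is not expected to silence. GAL80 can also miss groups it should silence, as cry-GAL80 misses s-LNvs and DN1as with Clk206-GAL4.

1. Keep all parent-driver cell types, including s-LNvs, as candidates until staining shows they lack the reporter.

2. Identify every labeled soma in each brain by location and PER.

3. Assign unwanted arbors first. Labeled, PDF-positive fibers ascending from the accessory medulla indicate s-LNvs. Anterior dorsal somata with calyx and posterior lateral horn branches indicate DN1as, even when their descending fiber is invisible.

4. Treat the remainder as provisional DN2 fibers, and omit unresolved overlaps. Brains with only a DN2 labeled can be traced directly.

5. Verify the outline and its tips with an independent, narrower line whose somata you have also checked. Use 20xUAS-6xGFP if a split-GAL4 is faint.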